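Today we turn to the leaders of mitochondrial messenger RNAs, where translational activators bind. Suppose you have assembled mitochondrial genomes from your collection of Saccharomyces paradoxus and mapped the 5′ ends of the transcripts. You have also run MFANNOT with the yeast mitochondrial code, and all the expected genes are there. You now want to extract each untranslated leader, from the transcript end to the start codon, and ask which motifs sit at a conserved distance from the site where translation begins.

Every distance you measure depends on that start codon. Under the yeast code, table 3, MFANNOT accepts AUA as a start, although it is not an established initiator here. These AT-rich leaders are full of AUA, so many genes get extended upstream, swallowing the very sequence you came to study.

Rerun MFANNOT with `-g 4` and cut your leaders at those coordinates. Then join the coding exons and translate them yourself with table 3, the code Saccharomyces actually uses. Before searching for motifs, confirm that each gene begins with AUG and that its protein's N-terminus aligns with curated homologs.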